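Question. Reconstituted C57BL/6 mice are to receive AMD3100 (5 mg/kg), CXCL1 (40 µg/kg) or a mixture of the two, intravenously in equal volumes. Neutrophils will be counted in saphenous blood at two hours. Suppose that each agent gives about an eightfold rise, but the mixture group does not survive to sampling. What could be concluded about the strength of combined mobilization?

Model answer. The third group experiences two interventions at once. Concurrent treatments can cause harm that neither causes alone, and its severity need not reflect the size of their intended effect.

Reading these deaths as evidence of enormous, synergistic neutrophil release would therefore risk greatly overstating mobilization. No cells were counted, so nothing follows about its strength.

Simultaneous AMD3100 and intravenous CXCL1 at these doses can kill rapidly, without sparing wild-type controls. The mechanism is unknown, and laboratories' results conflict. When staggered, the pair has been tolerated and is only roughly additive, giving 10 to 14 times baseline.

The plan should be changed to AMD3100 followed after 20 minutes by CXCL1, with matched vehicle injections. Tolerance should first be checked locally in a few continuously observed mice, with predefined humane endpoints, and counts taken before dosing and at one, two and three hours.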